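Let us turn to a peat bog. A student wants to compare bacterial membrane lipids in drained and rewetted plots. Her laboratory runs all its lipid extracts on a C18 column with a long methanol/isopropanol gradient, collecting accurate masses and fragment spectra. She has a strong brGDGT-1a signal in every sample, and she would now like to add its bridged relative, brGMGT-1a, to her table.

Her chromatogram arises as lipids partition between the solvent and the column's oily coating. You might reason that a bridge makes a molecule compact and brings it off sooner. Bridged isoprenoid tetraethers do emerge a few minutes early. Yet for this branched compound, the best starting expectation is a pair of peaks about 0.4 and 0.7 minutes after brGDGT-1a. The reason for the difference is unsettled.

So she should mark brGDGT-1a at m/z 1022.010, display 1019.994, and examine the next minute before looking elsewhere. She needs windows near 3 ppm, because the bridged lipid's second carbon-13 isotope peak sits only about 9 ppm below brGDGT-1a.

Does a peak there settle it? No, because brGDGT-1b has an identical formula. She must see that fragmentation does not readily remove a whole alkyl chain. Then she can add the confirmed peaks and normalise to an internal standard.

Remember that this timing comes from marine material on a single method. Peat isomers may split differently, so she should check a characterised extract in both normal and reversed phase.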